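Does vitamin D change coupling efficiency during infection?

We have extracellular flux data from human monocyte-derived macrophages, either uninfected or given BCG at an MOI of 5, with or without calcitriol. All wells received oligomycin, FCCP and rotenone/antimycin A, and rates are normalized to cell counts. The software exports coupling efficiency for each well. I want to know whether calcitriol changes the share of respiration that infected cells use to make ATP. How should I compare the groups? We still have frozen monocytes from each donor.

Best answer: Check the denominator first. Coupling efficiency is ATP-linked respiration divided by basal respiration, and your software gets basal respiration by subtracting the final oxygen consumption rate (OCR). In infected macrophages, that final rate can climb when rotenone/antimycin A follows FCCP, possibly through an oxidative burst. Basal respiration then comes out too low, so efficiency looks too high, passes 100% or turns negative.

Open the raw traces. A final OCR above baseline invalidates the subtraction, but plausible values can be biased too. Zeroing or dropping wells will not repair this, so thaw more cells.

1. Divide each of your four conditions into two sets of six or more wells on one plate.
2. After baseline, give one set your existing sequence. Give the other oligomycin, vehicle and rotenone/antimycin A at identical times.
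3. Normalize, then average the lowest OCR after rotenone/antimycin A across the vehicle wells. Call this NM. Obtain it separately for every donor and condition, because infection alone can raise it.
4. Calculate basal respiration as last baseline minus NM, and proton leak as oligomycin minimum minus NM.
5. Calculate coupling efficiency as (last baseline − oligomycin minimum) / (last baseline − NM). Compare calcitriol with its control within donors.

Confirm that the sets overlap before the second injection and that leak falls between zero and basal respiration. If they also finish together, the ordinary calculation is adequate. Wash away extracellular BCG beforehand and assay the last wash, although bacterial respiration is a lesser worry.

Your existing ATP-linked rates remain usable because the background cancels. If you also report maximal respiration, subtract both NM and the well's own final minimum from the FCCP peak in separate calculations, and say whether the conclusion changes. Spare capacity may include burst oxygen too.

Support for this correction is narrow and covers only basal respiration and leak, so show both sets of traces.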